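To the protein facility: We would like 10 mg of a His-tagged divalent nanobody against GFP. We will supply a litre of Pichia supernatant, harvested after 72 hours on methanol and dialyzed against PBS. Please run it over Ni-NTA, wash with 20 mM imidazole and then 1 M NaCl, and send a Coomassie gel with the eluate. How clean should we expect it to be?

Thank you for the request. Your only quality check detects protein, although the starting material contains much else. Any substance that clings to a product can follow it through a purification, and if it also escapes the stain, the sample looks cleaner than it is.

Here that substance is a yellow pigment from methanol-induced Pichia, which attaches to the nanobody itself, probably through a mixture of hydrophobic, electrostatic and hydrogen-bonding contacts. The yeast secretes few proteins of its own, so you could well receive a gel showing over 90% purity alongside a distinctly yellow tube. Neither of your washes would prevent that.

We suggest replacing the salt wash with the detergent LDAO, which releases the pigment from nanobodies of this kind without noticeable protein loss. Triton X-100 does not. Working in 20 mM Tris, 150 mM NaCl, pH 8.0, we would wash with 20 column volumes containing 20 mM imidazole, 20 containing 1% LDAO, and 30 of buffer alone, then elute with 300 mM imidazole. With the gel we would send a spectrum, which should show no absorbance from 350 to 500 nm.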